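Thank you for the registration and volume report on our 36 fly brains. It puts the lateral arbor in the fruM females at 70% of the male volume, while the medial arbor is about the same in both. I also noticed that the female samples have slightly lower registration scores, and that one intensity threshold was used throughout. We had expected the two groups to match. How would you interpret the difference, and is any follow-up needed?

The lateral arbor may well be only partly masculinized, but I'd treat the 70% as provisional until the two things you noticed have been checked. The matching medial arbor argues against a general staining or scaling problem, though it doesn't exclude a local one. Both checks can be done on the existing images.

The threshold is the likelier source of bias. If labeling is dimmer in the females, fine lateral branches could drop below a shared cutoff while brighter medial ones survive. The quickest test is to repeat the measurement at half, three quarters and one and a half times the original threshold, then with each brain normalized to its own background and a bright reference tract. A ratio that stays near 70% supports a real difference. If it climbs toward 100% before background starts to be included, brightness is probably responsible, and the normalized measurement is the better one.

Registration comes next, because a slightly lower whole-brain score can hide a poor lateral fit that pushes branches outside the measurement mask. Inspect the overlays there, plot volume against score within each group, and compare brains with similar scores. If the template was male, re-register to a unisex one such as JRC2018U. The most decisive check is to segment the arbor blind in six to eight unregistered brains per group and express it relative to brain size, since warping itself changes volumes.

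If the gap survives, I'd report it as incomplete masculinization, with the full genotype, a confidence interval and the threshold series. That is biologically reasonable, because fruM females still make the female form of Doublesex and lack the male form, and some arbors depend on both genes. Before attributing it to Doublesex, though, check the females' second fru allele. In at least one cell type, fruM gives the full male cell number over the fru4-40 deficiency but falls short over a wild-type allele. Count the labeled cell bodies too, since fewer cells could explain the smaller volume. New experiments are only needed if you want the mechanism. In that case, if your females are fruM/+, first see whether fruM/fru4-40 closes the gap. If it doesn't, or they already carry the deficiency, I'd start with single-cell labeling, then knock down transformer in these neurons to masculinize both pathways.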